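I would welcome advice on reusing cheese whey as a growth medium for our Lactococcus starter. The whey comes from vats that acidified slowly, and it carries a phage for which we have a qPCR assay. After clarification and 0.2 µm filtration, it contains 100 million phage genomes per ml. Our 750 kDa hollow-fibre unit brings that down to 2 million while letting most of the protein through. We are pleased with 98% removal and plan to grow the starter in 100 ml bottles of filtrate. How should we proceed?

First find out whether the filtrate still infects your starter. Each bottle would hold 200 million phage genomes, and because phages multiply, a small infectious share could ruin the culture as thoroughly as untreated whey would. Membrane ratings are nominal and pores vary, so particle size cannot tell you that the residue is loose DNA.

1. Save some feed. Pass a small batch, about 10 ml if your rig allows, through descending cutoffs such as 750, 500, 300 and 100 kDa. Concentrate tenfold at each stage, keep a permeate sample and send the rest onward.
2. Bring each fraction back to its starting-volume equivalent with phage-free buffer so that concentrations can be compared.
3. Run qPCR on all fractions. Log reduction is log10(feed concentration/permeate concentration), currently only 1.7. Dose is concentration multiplied by the volume used per bottle, and this is the figure by which to judge clearance.
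4. Collect particles on 0.02 µm filters, stain with SYBR Gold and count by epifluorescence. Counts of the same order as genome copies argue against loose DNA, but unrelated phages will also show up.
5. Run the deciding test. Expose your sensitive starter to each fraction, the feed or buffer, with equal nutrients and at the intended dose. Follow growth and acidification, and run plaque assays alongside. Keep qPCR-positive filtrate away from production until it passes.
6. Select the largest cutoff whose permeate gives no plaques and normal acidification. If infectivity remains, refilter or go tighter. Measure protein too, because tighter membranes will probably hold more back.
7. Repeat the test with whey fed directly to the chosen module. In the series, upstream membranes had already lightened its load.

The evidence behind this approach is limited and concerns an oyster virus, so no particular cutoff can be assumed for your phage. A negative assay also cannot prove that an entire batch is phage-free.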